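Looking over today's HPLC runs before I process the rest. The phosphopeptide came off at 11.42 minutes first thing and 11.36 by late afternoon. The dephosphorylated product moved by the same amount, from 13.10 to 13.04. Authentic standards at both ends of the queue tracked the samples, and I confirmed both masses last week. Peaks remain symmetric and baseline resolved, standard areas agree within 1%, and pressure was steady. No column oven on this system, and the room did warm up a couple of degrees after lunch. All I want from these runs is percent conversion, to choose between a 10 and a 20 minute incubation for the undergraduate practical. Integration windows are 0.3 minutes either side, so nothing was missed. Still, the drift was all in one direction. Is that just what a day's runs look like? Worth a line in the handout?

Yes, that is what a normal day looks like without a column oven. The shift is 0.06 minutes, about four seconds or 0.5%. Reversed-phase retention usually shortens as the column warms, so a small drift in one direction fits your afternoon. Your standards tracked the samples, their areas held and the peaks stayed resolved, so go ahead and process the rest with the same windows.

Calculate percent conversion as product area divided by the sum of product and substrate areas, times 100. If students just need to see the reaction, choose the incubation that lands nearer 30 to 60%, so both peaks remain easy to integrate despite pipetting differences. If they will estimate an initial rate, favour lower conversion, ideally around 10%. If both times work, take 10 minutes and give the class some slack.

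A line in the handout would save a few raised hands: "The phosphopeptide elutes at about 11.4 minutes and the product at about 13.1 minutes. Small shifts with room temperature are normal, so identify your peaks by comparison with the standards."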